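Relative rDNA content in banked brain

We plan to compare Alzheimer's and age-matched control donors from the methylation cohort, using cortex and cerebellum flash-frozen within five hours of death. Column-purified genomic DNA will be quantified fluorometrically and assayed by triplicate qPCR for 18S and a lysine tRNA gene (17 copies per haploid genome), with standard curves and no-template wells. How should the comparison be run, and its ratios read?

The ratio of 18S to the tRNA gene, each read from its standard curve, measures relative rDNA content. Mix coded cases and controls on every plate, average the triplicates, and compare donors within each region. Post-mortem fragmentation could distort the ratio if it affected one target more, and did so unequally between groups. However, DNA from brain frozen within five hours remains far longer than qPCR amplicons, and both groups are handled alike. The straightforward reading therefore holds: a ratio 1.5 times that of controls indicates about 50% more 18S gene copies per genome in that region.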